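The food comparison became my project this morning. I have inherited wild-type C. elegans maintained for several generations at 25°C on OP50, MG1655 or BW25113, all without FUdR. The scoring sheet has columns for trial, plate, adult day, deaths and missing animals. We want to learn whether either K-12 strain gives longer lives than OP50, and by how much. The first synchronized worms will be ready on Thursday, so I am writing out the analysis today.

When should I expect these foods to matter? In fertile worms at 25°C, the difference lies mostly in the first ten or so days of adulthood. OP50 tends to lose more worms early, yet its survivors last at least as long. Logrank is best suited to a steady mortality ratio, and here the late deaths could cancel enough signal to hide a day or two of mean lifespan.

So my main decision is to commit today to the generalized Wilcoxon test for censored data. Its statistic is Z = Σw(O−E)/√(Σw²V), where O−E is one group's observed minus expected deaths at each death time and V is the variance. Logrank sets w to 1. I'll use pooled survival, so the weight falls as worms die.

I'll set up all three foods together in at least five independent trials and censor missing animals. For each K-12 strain against OP50, I'll load R's survival package and run:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

Then I'll Holm-adjust the two p-values. The logrank results from `rho = 0` go in the same table. Logrank is better for proportional or late effects, but I don't get to pick the winner afterward.

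For "how much," I need the difference between Kaplan-Meier means with its confidence interval, plus the age when 75% have died. If logrank is nonsignificant, I must resist writing that any effect is small. That p-value sets no such limit, and a single hazard ratio would blur the early difference too.

Finally, I'll calculate −ln(1 − deaths/number at risk) for each day, average over trials, and graph it against age on a log scale. The expected timing rests on limited evidence, so I want to see early separation and later convergence recur in my own trials. Parallel lines would mean proportional hazards instead. If the early benefit holds, my conclusion will be reduced early mortality, which does not show slower aging.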